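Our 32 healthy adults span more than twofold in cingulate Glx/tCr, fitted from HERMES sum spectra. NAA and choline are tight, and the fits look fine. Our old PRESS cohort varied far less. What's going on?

Most likely it's measurement error in sum spectrum Glx, which in adults tends to scatter more than Glx from the GABA difference spectrum and can depend on linewidth. At TE 80 ms the multiplets are weak and reshaped by the editing pulses, so they can trade off against the baseline while the fit looks fine. Tight NAA and choline ratios clear creatine, but say little about Glx.

This doesn't hold for every setup, so fit the difference spectrum too and compare coefficients of variation (SD/mean). Check that your basis was simulated for your HERMES sum, including editing pulses, then refit with a stiffer baseline. If people change rank, modelling is the problem. Next, plot both estimates against linewidth, frequency drift and grey matter fraction, and exclude or adjust as needed. Fitting odd and even editing cycles separately shows how much is noise.

Prefer the difference estimate if it's tighter, but treat both as exploratory, since neither reliably ranks people as PRESS does, even after rescaling. For future scans, add three minutes of TE 30 PRESS in the same voxel and keep HERMES for GABA and glutathione.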